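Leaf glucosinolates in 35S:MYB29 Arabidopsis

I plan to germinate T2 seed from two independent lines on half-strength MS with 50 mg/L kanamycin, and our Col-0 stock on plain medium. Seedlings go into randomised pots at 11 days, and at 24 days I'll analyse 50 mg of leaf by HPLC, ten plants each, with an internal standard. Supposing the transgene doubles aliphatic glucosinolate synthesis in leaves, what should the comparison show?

Let's follow the plants from seed to HPLC vial and see what differs besides the transgene. For a single insertion, kanamycin removes the quarter of T2 seedlings that lack it, leaving about two hemizygotes per homozygote. We are therefore sampling carriers, although dosage may add some spread.

The seed came from different mothers, and glucosinolates are maternally loaded, so could we be measuring an inheritance? As a rough estimate, a seed weighing 20 micrograms holds one or two nanomoles, while 50 mg of fresh leaf holds something like 50 to 100. Even if a transgenic seed carried double the usual store and all of it ended up in our sample, it would add only a few percent. Maternal effects on seedling vigour could also shift things slightly, but are very unlikely to mimic or conceal a doubling at 24 days.

We also have only the transgenics growing on kanamycin, and stress can alter glucosinolates. To change our reading, that would need to leave an effect approaching twofold almost two weeks after transfer. These seedlings are resistant, and most of the harvested tissue will have grown during 13 days in antibiotic-free pots. Provided we take leaves of comparable stage from healthy plants, any carry-over should be modest. It limits how exactly we can assign the fold change to the transgene, but should not reverse or hide it.

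We should therefore see clearly more aliphatic glucosinolate per milligram in both lines than in Col-0, roughly twice as much if turnover and export stay proportionate. The increase should appear in the methionine-derived compounds, such as 4-methylsulfinylbutyl and 3-methylsulfinylpropyl glucosinolate, though not necessarily equally in each. Indole glucosinolates should change much less, so the overall total will rise by somewhat less than twofold. The two lines may differ in magnitude, but ten plants each should resolve an effect this large.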